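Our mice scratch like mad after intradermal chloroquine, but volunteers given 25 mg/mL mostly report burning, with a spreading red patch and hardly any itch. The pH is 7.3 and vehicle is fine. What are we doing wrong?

Probably nothing, because chloroquine is a reliable itch stimulus in mice but a poor one in human skin. I'd pause the injections and change stimulus. There are three likely contributors.

1. The species differ. Mice respond through MrgprA3, whereas human MRGPRX1 is considerably less sensitive to chloroquine. Clinical chloroquine itch typically comes hours after systemic dosing, mainly in susceptible people of African ancestry.
2. Your concentration is probably irritant. It is about 50 mM as the diphosphate, several times a typical mouse solution, and injection probably delivers it to the deeper mechano-insensitive C-fibres that drive axon reflex flare. Dilution may reduce the burning without producing itch.
3. Mast cell activation may add to the redness. A wheal, and a smaller flare after 10 mg cetirizine, would support this.

To study MRGPRX1, use BAM8-22, which causes histamine-independent itch in people and can be delivered on heat-inactivated cowhage spicules or injected (50 µL at 0.04 mg/mL). That low dose may redden the skin locally but shouldn't cause spreading flare, though pilot it to check. If any non-histaminergic itch will do, inject 50 µL of 100 mM β-alanine, or rub in 40 to 45 active cowhage spicules for 45 seconds. Avoid injecting cowhage extract, which can also cause pain and a large flare. Include a 10 mg/mL histamine prick as a positive control, and rate itch and burning separately.

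If chloroquine itself is essential, try tenfold and hundredfold dilutions in a few volunteers, with any necessary ethics amendment, and stop if itch still doesn't appear. In the mice, use cheek injections, where scratching indicates itch and wiping indicates pain, since the nape doesn't separate them.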